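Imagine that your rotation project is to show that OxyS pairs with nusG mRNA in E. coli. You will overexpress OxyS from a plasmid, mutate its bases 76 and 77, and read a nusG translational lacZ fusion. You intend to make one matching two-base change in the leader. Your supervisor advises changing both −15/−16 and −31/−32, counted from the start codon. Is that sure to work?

Yes, for this mutant in this setup, the double change switches specificity. Mutant OxyS represses that reporter, and wild-type OxyS no longer does.

Now consider what you would get with your original plan. The same OxyS bases match two places in the leader. Compensate only the top predicted one, and the mutant fails to repress while wild-type still represses a little. Compensate only the other, and wild-type repression again remains. You would be tempted to reject an interaction that really is direct.

Why are both needed? Probably OxyS pairs at both places, although the second change might just undo misfolding caused by the first. So the switch lets you claim direct pairing, but it doesn't prove two binding sites. And my yes doesn't extend to other substitutions, native expression or other RNA pairs.

Build four reporters: unaltered, each single change, and the double. Give each one empty vector, wild-type OxyS and mutant OxyS. Since the changes can move basal expression, work out repression against each reporter's own empty-vector value. Take your supervisor's advice.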